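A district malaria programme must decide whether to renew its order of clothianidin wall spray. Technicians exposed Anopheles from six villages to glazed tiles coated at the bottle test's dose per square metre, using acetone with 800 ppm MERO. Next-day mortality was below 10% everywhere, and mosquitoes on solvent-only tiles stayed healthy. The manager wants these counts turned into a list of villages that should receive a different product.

Postpone the list until the tiles are calibrated with susceptible mosquitoes. Mortality depends on applied dose × surface effectiveness ÷ insect tolerance, so weak delivery mimics resistance. Plain-acetone insecticides retain roughly their bottle effectiveness on tiles, but MERO-dependent ones may retain only a tenth to a two-hundredth. Even susceptible populations could therefore give these counts.

Clothianidin's tile effectiveness rises steeply with MERO, so fix that first, near 2000 ppm if adjuvant-only controls survive. Titrate fivefold from 500 to about 0.006 mg/m², then retest the villages. Tile doses remain unvalidated, so let standard bottles decide the purchase.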